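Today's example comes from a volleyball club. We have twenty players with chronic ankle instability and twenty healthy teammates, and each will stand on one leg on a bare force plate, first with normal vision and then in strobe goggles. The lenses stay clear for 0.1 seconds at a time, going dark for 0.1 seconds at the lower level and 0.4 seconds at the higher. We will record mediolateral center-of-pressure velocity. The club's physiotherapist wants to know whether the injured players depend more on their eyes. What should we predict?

You may want to say that sway climbs with the level, but do the arithmetic first. Divide dark time by the whole cycle, and you get 50% and 80% occlusion. Now take one over the cycle time, and you get 5 Hz and 2 Hz. That button hides more of the world while slowing the flicker, so treat the levels as two categories.

In healthy players, expect velocity to rise by roughly half at either level. The injured players may sway most, and stand out most, at the faster, supposedly easier one. Evidence for that reversal is thin. Perhaps quick flicker is unsettling, or perhaps people abandon vision only when it becomes plainly useless. Neither explanation is established.

To check, give half of each group the slower level first, so practice cannot pass for a level effect. Calculate 100 × (goggles − baseline) / baseline for each player, and test the group-by-level interaction, two-sided, before pooling. Then look at raw velocities and failed attempts within each group before you call either level harder.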